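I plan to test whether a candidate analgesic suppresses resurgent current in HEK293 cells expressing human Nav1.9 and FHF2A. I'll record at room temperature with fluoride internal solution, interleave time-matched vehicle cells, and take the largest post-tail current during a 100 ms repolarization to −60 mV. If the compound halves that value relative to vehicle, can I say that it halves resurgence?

Most people would ask about drift during recording, but your time-matched cells cover that. The harder problem is that you are naming a quantity by how it was collected. Whatever else the procedure gathers gets counted too. Calcium added to a mild seaweed extract, for instance, brings down other material along with alginate, so weighing the pellet exaggerates the yield.

Your long step gathers a slow, nondecaying current that appears even without FHF and is probably window current. If it sets the maximum, you will overstate resurgence, and a compound acting only on the slow current could pass as a resurgence blocker. So the claim wouldn't follow.

FHF-mediated resurgence in Nav1.9 peaks roughly 2 ms into repolarization. Add a step to −85 mV, where it is largest, and use FHF-free cells to choose a window between the tail and the slow rise, opening by about 4 ms. Compare the leak-subtracted maximum there, normalized to peak transient current, between compound and vehicle. Analyse the late current as its own outcome, and never use it as the baseline.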